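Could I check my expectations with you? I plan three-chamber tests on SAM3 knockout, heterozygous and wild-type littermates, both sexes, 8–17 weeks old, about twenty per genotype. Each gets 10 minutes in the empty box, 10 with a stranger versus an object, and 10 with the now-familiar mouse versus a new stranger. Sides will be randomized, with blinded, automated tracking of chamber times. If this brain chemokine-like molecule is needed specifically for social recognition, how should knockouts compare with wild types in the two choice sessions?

It helps to follow the stranger's identity all the way to your chamber times. It starts largely as odour, which the test mouse must approach and sample during the first choice session. That information has to be stored, held through a brief changeover, compared with the second stranger and turned into a decision about where to stay. Your tracker records only that last step.

Information could be lost at sampling if knockouts avoided the first mouse or could barely smell it. They would then have little to remember. This would need a substantial loss of contact or olfaction, which a specific recognition defect does not predict, and your first choice session would probably expose marked avoidance. Some chamber time also goes on grooming or sitting away from the cage, but that usually just dilutes the preference, and the videos will show whether it differs by genotype.

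At the comparison step, a mouse unable to tell anything new from anything familiar would give the same result as one with a purely social defect. That cannot change the prediction under your hypothesis, although it matters when arguing backwards from the data. A novel object test with a similarly short delay would support the word "specifically".

Your knockouts should therefore look like wild types in the first choice session, with both spending clearly more time with the stranger than with the object. In the second, wild types should favour the new stranger, while knockouts should divide their time about equally between the two mice, or show a weaker preference if the defect is partial. Their combined time in the two social chambers should remain roughly normal. Test the genotype difference in preference directly, expecting one only in the second session. Heterozygotes should resemble wild types if one copy is enough.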